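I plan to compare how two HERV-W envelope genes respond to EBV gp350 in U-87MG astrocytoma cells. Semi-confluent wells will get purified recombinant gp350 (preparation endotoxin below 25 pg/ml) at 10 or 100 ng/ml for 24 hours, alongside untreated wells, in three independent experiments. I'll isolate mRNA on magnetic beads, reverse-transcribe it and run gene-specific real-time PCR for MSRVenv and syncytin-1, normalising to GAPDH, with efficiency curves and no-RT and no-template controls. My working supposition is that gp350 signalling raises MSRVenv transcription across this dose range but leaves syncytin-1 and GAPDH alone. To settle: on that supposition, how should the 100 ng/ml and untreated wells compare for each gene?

Reverse-transcription PCR works most simply on single-copy, intron-containing genes with polyadenylated messages, where primers can distinguish both one gene from another and cDNA from genomic DNA. HERV-W envelope transcripts can be captured as polyadenylated RNA, but they come from a multicopy family, and amplicons within the envelope coding region also match genomic DNA.

Carried-over DNA could therefore add a constant background and compress an induction. If it supplied half the untreated signal, a true threefold rise would read as twofold. However, bead selection removes most DNA, and the no-RT controls measure what remains. A gap of five cycles or more means a contribution of roughly 3% or less, too little to alter the comparison.

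Sequence similarity raises a second possibility, that induced MSRVenv is also detected by the syncytin-1 assay. This would require cross-amplified product to rival the true syncytin-1 signal. The two have sequence differences that gene-specific assays can exploit, and nothing here suggests that discrimination would fail. The MSRVenv assay may sum several related loci, which limits assignment to a locus without obscuring the rise.

A contaminant in the protein could also stimulate the cells. Endotoxin is the obvious candidate, but it is below 25 pg/ml in the preparation and falls further on dilution, well under the nanogram-per-millilitre levels usually used to stimulate such cells. It is unlikely to contribute appreciably.

On the stated supposition, the 100 ng/ml wells should show more MSRVenv than untreated wells, with a lower Ct and a GAPDH-normalised fold change above one. At near-perfect efficiency, each cycle gained represents about a doubling, although the supposition does not fix the size of the rise. Syncytin-1 should give a fold change near one, and GAPDH Ct should be essentially unchanged for equal input.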